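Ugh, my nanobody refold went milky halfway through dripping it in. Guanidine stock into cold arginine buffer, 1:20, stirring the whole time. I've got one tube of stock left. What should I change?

Most likely the protein concentration got too high, since it held until halfway. Don't commit the last tube yet. Use a little for 0.5 mL trials at 1:20, 1:50 and 1:100, and compare cloudiness after an hour and overnight.

- Aim for 0.05 mg/mL final or less. Add the stock in four or five portions an hour apart, into well-stirred buffer without foaming.
- Check the buffer's pH cold, as arginine free base raises it to 10 or above. Start with 0.5 to 0.8 M arginine at around pH 8 to 8.5, shifting it if that is within a unit of your nanobody's pI.
- Give the disulfide a chance to form properly. Reduce the stock with 5 mM DTT for an hour, and put fresh glutathione in the buffer (2 mM reduced, 0.5 mM oxidised).

If only the dilute trials stay clear, concentration was the problem. If they all cloud, change the pH and try keeping 0.5 M guanidine in the buffer. Unless the pI is near 10, include untitrated free-base arginine beside a titrated portion, since the alkalinity may itself limit aggregation. It can also damage protein, so keep it cold and brief, and check binding back at neutral pH.

Keep the milky batch, too. Leave it cold overnight, spin it hard and run the supernatant on a gel, because it may hold a useful amount of nanobody. The pellet can go back into 6 M guanidine with DTT, giving you another attempt. If refolding keeps failing, nanobodies usually express well in the periplasm.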